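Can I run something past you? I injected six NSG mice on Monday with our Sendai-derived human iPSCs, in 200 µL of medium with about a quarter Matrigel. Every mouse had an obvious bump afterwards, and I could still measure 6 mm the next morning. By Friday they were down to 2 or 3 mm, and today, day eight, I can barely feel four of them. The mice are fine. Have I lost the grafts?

Almost certainly not. The early bump was mostly fluid and swelling, and dilute Matrigel leaves only a small plug. Human iPSC teratomas usually become palpable at four to eight weeks.

- Palpate and weigh weekly, measuring twice weekly once a nodule grows.
- Expect to collect at eight to twelve weeks, at around 1 cm or your approved limit.
- Keep negative mice to sixteen weeks if your protocol allows, then dissect the site, since small grafts are easily missed.

If none take, repeat with one to two million healthy cells as small clumps in 100 µL of 50% Matrigel, with 10 µM Y-27632 to improve survival. Keep the suspension and syringes cold, and pause before withdrawing the needle to limit leakage. For now, there is no need to reinject.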